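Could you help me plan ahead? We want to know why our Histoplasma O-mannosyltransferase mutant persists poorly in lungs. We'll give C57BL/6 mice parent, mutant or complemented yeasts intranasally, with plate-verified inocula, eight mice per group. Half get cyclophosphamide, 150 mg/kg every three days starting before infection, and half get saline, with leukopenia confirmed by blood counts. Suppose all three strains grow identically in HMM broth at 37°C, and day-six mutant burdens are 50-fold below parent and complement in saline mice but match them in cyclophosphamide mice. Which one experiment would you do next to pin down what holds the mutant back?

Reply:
The tempting interpretation is that leukocytes kill the mutant more readily, perhaps because reduced mannosylation exposes its wall to recognition. That would point towards a depletion or receptor knockout experiment. But cyclophosphamide suppresses the whole inflammatory response, so the rescue doesn't tell you whether the mutant is restrained by immune cells directly or by conditions they create.

Unequal dosing and a secondary mutation are unlikely explanations, given your plated inocula and successful complementation. A shared ceiling on burden could make the strains converge in leukopenic mice, but completely erasing a 50-fold gap by day six would require the parent to plateau early. I would only pursue that if those lungs were overwhelmed.

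The broth comparison is less reassuring than it looks. It establishes equal growth at 37°C, yet an infected mouse need not remain at 37°C for six days. As inflammation develops, core temperature may rise, and cyclophosphamide could blunt that rise. O-mannosylation supports wall integrity and the folding of secreted proteins, both of which become more demanding with heat. A mutant could therefore grow normally at 37°C and stall just two degrees higher. That would reproduce every result you describe without any increased susceptibility to leukocyte killing. A targeted depletion might also reduce fever, leaving you with the same ambiguity after another mouse cohort.

I would next compare parent, mutant and complement in HMM at 37, 38, 39 and 40°C, following viable counts over several days. Verify the temperatures in the medium itself, since half a degree could matter. Mice do not invariably develop fever, so interpret any threshold against core temperatures taken from both treatment arms of the infection you're already planning.

Heat sensitivity is a serious possibility rather than an established cause, but I'm confident it deserves the first test. Selective mutant failure at temperatures reached only by saline mice would strongly implicate fever, while equal growth throughout would justify turning to immune effectors.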